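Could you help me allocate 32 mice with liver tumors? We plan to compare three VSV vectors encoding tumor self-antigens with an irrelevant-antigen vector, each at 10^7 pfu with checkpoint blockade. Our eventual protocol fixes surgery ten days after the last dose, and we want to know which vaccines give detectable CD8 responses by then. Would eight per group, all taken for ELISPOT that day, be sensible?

A single early reading always makes me pause, because it lumps slow responders with nonresponders. That matters when a negative is taken to mean "never". Responses to VSV-encoded tumor self-antigens can climb from day 10 to day 30, so a general immunogenicity screen needs a late test before it drops anything.

Your deadline, though, comes from the operation. One of your candidates may well turn positive at day 30, but it would still have been undetectable on the day of surgery. A later cohort couldn't change your answer and would thin your groups. Keep eight per group, harvest them all on day 10, and compare each candidate's net spots with the control vector's.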